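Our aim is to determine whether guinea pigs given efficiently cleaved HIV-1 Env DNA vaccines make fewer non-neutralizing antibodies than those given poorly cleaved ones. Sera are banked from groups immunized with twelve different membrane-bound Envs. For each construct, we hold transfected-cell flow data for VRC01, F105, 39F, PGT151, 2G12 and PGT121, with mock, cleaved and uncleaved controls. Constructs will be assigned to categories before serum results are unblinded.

Assignments will not use VRC01/F105, since cleaved, well-expressed Envs can stain marginally with VRC01 while remaining neutralization-sensitive. Misfiling them would distort the serum comparison. We will instead scale PGT151, F105 and 39F individually to 2G12 or PGT121, subtracting mock first and calibrating against controls on the matching marker. Strong PGT151 with weak F105 and 39F will qualify as cleaved, while constructs binding none stay unassigned. Strong non-neutralizing binding can also reflect open trimers, and this approach is sparsely tested, so surface Env blots will confirm both categories. No immunization benefit is assumed.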